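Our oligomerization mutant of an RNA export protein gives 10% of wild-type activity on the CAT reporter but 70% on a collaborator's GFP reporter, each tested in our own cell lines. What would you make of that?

I would read this as a partial defect that the GFP assay is probably masking, although reporter, cell line and expression level are all confounded at present.

1. Saturation is likeliest. High protein levels can compensate for weak oligomerization while wild type has already plateaued. Titrate both proteins over a hundredfold plasmid range with total DNA constant, compare them where wild type is still rising, and blot to check that the mutant is equally stable in both lines.
2. The readouts may not be comparable. Percent GFP-positive cells can hide a large drop in output per cell, so use mean intensity across all transfected cells, gated on a separate marker. Subtract the no-factor background in both assays and keep CAT within its linear range.
3. The reporters may have different requirements. Response element copy number, splice sites and instability sequences could all change how much oligomerization is needed, so compare the maps. Check transcript length too, including retained introns. With EIAV Rev, longer RNAs tend to depend more on oligomerization, though that may not hold for other export proteins.
4. The cell lines may supply different levels of export cofactors, making one more forgiving.

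Reanalyze the existing GFP data first, then get their plasmid and run both reporters in your cells with the same titration and DNA preps. Convergence at low doses indicates saturation, while a persistent gap implicates the reporter. Agreement at every dose points to their cells or protocol. If it remains ambiguous, measure unspliced reporter RNA in nuclear and cytoplasmic fractions, since both protein readouts also depend on translation.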